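If a protein leaves the ribosome fractions after EDTA treatment, one naturally supposes that it never bound a subunit. However, EDTA takes away the magnesium that keeps ribosomal RNA tightly folded, and even genuine ribosomal proteins can come loose. Each marker must be shown to stay put.

Accutase, likewise, is trusted as a gentle way to lift macrophages from plastic. Given warmth and time, it reduces their CD11b staining, probably by clipping this surface protein, so each marker needs an enzyme-free comparison. Both treatments can remove things that they were expected to spare.

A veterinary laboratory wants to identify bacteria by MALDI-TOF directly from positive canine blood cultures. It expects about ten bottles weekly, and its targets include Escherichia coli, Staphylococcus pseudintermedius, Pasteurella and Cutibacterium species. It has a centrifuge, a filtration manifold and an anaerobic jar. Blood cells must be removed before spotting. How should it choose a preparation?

Removing one kind of cell while sparing another demands a selectivity that cannot be taken on trust.

| Role | Ribosomes | Macrophages | Bottles |
|---|---|---|---|
| Treatment | EDTA | Accutase | Any lysis buffer |
| Intended target | Subunit contacts | Adhesion | Blood cells |
| At risk | Bound proteins | CD11b | Susceptible bacteria |

A convenient buffer could therefore make some infections seem rarer than they are.

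In human blood cultures, two minutes in Brij 97/CAPS at pH 11.7, followed by filtration, can stop Cutibacterium acnes from being identified, and often Neisseria meningitidis. They reportedly lyse and are lost, so a thick wall is no guarantee. The evidence varies by laboratory, and for canine isolates this remains a suspicion. Seed bottles containing dog blood with each target, using E. coli as the positive control, and confirm that colonies identify. Adopt the buffer only for species that pass. For the rest, validate detergent-free differential centrifugation or milder lysis, and always subculture untreated broth, anaerobically for Cutibacterium.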